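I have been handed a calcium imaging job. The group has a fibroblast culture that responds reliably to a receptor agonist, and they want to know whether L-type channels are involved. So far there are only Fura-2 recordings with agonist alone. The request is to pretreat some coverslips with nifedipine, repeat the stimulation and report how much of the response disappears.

These are non-excitable cells, and nobody has shown that depolarising them lets Ca²⁺ in. That matters because nifedipine can itself raise Ca²⁺ in some such cells, even at 1 µM. If I start recording after pretreatment, an elevated baseline or partly emptied stores could look like inhibition, while a continuing rise could conceal real inhibition. The fibroblast evidence is slim and the mechanism unsettled, so I need to see what this culture does.

I will begin with about 50 mM KCl, substituted for equimolar NaCl, followed by agonist to prove that the cells can respond. A milder potassium step might depolarise too little. If only the agonist works, an L-type contribution is unlikely and nifedipine has little to offer.

If potassium does evoke entry, the essential recording is the entire drug wash-in. On fresh coverslips I will collect two minutes without drug, then five to ten minutes in 1 µM nifedipine, with no gap. Vehicle gets identical runs. To limit photodegradation, I will shield the reservoir and take brief ratio pairs every 5–10 seconds.

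For each cell I will calculate ΔR = R − R₀, with R the background-corrected 340/380 ratio and R₀ its mean before the drug arrived. I will believe a rise that exceeds vehicle and baseline noise, with 340 nm going up and 380 nm going down.

Such a rise would rule out nifedipine as my test. Subtracting the drug-only trace would not repair altered stores or signalling, so I would rely on depolarisation and a structurally unrelated blocker, also checked alone.

With a flat wash-in, I can add agonist in continued nifedipine and compare peak and plateau against same-day vehicle, counting coverslips as replicates.

I will report L-type involvement only if a blocker that does nothing alone reduces both potassium-evoked entry and the agonist response. Otherwise, I will explore store-operated and TRP channels by removing and restoring Ca²⁺.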